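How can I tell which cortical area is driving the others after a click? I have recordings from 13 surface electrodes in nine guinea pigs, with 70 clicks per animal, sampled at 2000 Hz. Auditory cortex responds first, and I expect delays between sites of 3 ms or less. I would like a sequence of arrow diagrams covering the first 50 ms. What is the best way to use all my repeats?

Data like yours arise when each click sends a similar wave of activity through the cortex, on top of background activity that differs every time. Each channel partly reflects the recent past of the others, with weights that change as the wave passes. Fast sampling spreads even a short delay over several samples, leaving many weights to estimate.

The General Linear Kalman Filter tracks those weights. It is tempting to give it every repeat at once, but at your rate and typical settings it can then follow noise so readily that the real source no longer stands out. The fit statistics will not warn you. Combine the repeats only after estimating connectivity.

First, make one epoch per click at the original rate. You have plenty, as the benefit usually tapers after about twenty.

Second, choose six lags, which span 3 ms. Go a little higher if information criteria conflict.

Third, set the two adaptation constants, governing coefficient drift and noise covariance, between 0.02 and 0.05.

Fourth, filter each epoch independently. With A_r(t) holding the weights at lag r, compute A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). Your arrow from j to k is the squared partial directed coherence, |A_kj|²/Σ_m|A_km|².

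Fifth, average the arrows across clicks and your frequency band. Chance links are smoothed away, though the peaks will trail the real events.

Sixth, find the peak of total auditory outflow, subtract the best competing site's outflow, and bootstrap that margin over animals. Look for a 95% interval entirely above zero. Check separately that the latency is physiological and that expected targets beat equidistant control electrodes.

Finally, rerun with slightly different orders and constants, since the evidence behind these defaults is modest.

If you later need sharper timing and know how long the interactions last, you can pool after antialiasing and reducing to 500 Hz. Use two lags and constants of 0.02–0.05, remembering that downsampling can erase fleeting interactions.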